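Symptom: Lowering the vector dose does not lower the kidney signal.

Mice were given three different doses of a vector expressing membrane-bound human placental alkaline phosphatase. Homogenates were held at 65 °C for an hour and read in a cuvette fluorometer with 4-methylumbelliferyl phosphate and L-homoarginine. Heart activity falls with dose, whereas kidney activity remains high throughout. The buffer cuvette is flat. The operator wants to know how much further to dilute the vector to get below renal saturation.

Likely cause: The activity probably belongs to the kidney itself. Mouse kidney can retain substantial endogenous phosphatase activity despite both heat and inhibitor, creating a floor that resembles saturation. A buffer cuvette contains no tissue and cannot reveal it.

Remedy: Add a zero-dose group before extending the dilution series.

1. Run kidneys from several vehicle-injected mice beside the dosed samples, with identical preparation.
2. Convert slopes using placental phosphatase standards and normalize to protein.
3. At each dose, subtract the vehicle kidney mean and calculate a confidence interval.
4. Stain fixed kidney for the reporter, including vehicle tissue and a known positive, or measure reporter mRNA.

Interpretation: Accept renal expression only when an excess over vehicle has support from staining or mRNA. If the groups read similarly high and staining is negative, omit kidney from the dose comparison and state why. Without these controls, report it as unresolved.

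Limits: Evidence for this background is limited and its size is not established, so measure it in your own animals. It can also hide weak expression.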